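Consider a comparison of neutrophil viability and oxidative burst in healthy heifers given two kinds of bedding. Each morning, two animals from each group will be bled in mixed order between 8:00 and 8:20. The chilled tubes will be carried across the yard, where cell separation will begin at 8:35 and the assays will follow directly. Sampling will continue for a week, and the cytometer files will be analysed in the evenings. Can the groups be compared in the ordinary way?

Count the time from the first bleed to the start of separation. Here it is 35 minutes at most, so the ordinary comparison is appropriate.

Storage becomes a problem when whole blood waits for much of the day before its neutrophils are isolated. Heifer blood kept at 4°C yields cells that are about 90% viable for the first three hours, but only about 80% viable at six, when oxidative burst is reduced as well. A laboratory that bled at breakfast and separated cells at supper could mistake that damage for a feature of its animals.

Nothing of the kind occurs in this schedule. Every tube is well inside the three-hour working limit, and the mixed bleeding order spreads the small differences in waiting across both groups. Evening analysis adds no storage time, since the measurements have already been saved. There is no long hold to validate and no reason to change anticoagulant.

Run the assays as planned, note the collection times as usual, and compare the bedding groups with the analysis that suits their housing and sampling days.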